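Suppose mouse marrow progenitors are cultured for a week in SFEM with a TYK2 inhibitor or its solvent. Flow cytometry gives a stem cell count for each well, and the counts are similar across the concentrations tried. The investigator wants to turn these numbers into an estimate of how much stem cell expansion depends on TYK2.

Start with a simple model in which yield is f(b + c). Here b is basal interferon-related signaling, c is substitute signaling from secreted cytokines, and f rises to a plateau. Blocking a fraction q of b gives

R = inhibitor count / vehicle count = f((1 − q)b + c) / f(b + c).

Albumin media such as SFEM drive differentiation and cytokine secretion. If c alone reaches the plateau, R equals one even at complete inhibition. More drug therefore cannot expose the dependence. We must lower c, which polyvinyl alcohol (PVA) medium does.

Donors vary, so split each between solvent and inhibitor in SFEM and in F-12 containing 0.1% PVA, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO. Plate 100,000 Lin−cKit+ cells/ml on fibronectin under 5% oxygen, exchanging two-thirds of the medium, with drug, every two to three days.

The model assumes specificity, so use the lowest dose effective in PVA and corroborate it with another inhibitor. Show that either medium can register harm by inhibiting APEX1 nuclease activity. Check that the environments differ by measuring lineage-positive cells, CCL5, IL-1β and IFN-β.

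Yield is a number, and percentages can move the opposite way, so count absolute Lin−Sca-1+cKit+CD150+CD48− cells on days 3 and 7. Each ratio cancels baseline growth, leaving

D = log(R in PVA) − log(R in SFEM).

Test D against zero across donors. Masking predicts D < 0.

Restoring c should preferentially help inhibited cells. Add 160 ng/ml IFN-γ to both PVA arms and divide each by its cytokine-free counterpart, also gating EPCR+CD34− because interferon raises Sca-1. Any rescue may be partial.

Finally, measure interferon-response genes in both media. Suppression only in PVA could also mean that albumin binds drug and reduces q, so measure target engagement. The compensation model remains tentative. State results by medium, and transplant cells before claiming functional dependence.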